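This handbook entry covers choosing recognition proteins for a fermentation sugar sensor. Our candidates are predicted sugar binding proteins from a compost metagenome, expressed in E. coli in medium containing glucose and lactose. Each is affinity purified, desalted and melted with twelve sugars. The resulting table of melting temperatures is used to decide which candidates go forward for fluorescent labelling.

These candidates were made in the presence of sugars they may bind, and desalting can leave a tightly held sugar in place. Reject none until it has been stripped and retested.

1. Dialyse with vigorous stirring through four fresh buffers, because empty sites recapture departing sugar.
2. Rerun the same twelve sugars at 1–2 mM, using 20–40 µM protein. A sugar that previously did nothing can now add some 10 °C. Do not count on excess sugar revealing occupied protein, even though equilibrium reasoning suggests it should.
3. Unfold persistent nonresponders in 6 M guanidine hydrochloride to release stubborn ligand. Refold by two dialyses, filter and rescreen. Require a cooperative melt, which indicates folding but cannot prove an empty site.
4. Measure affinity by titration calorimetry for shifts from about 2 °C upwards, because small shifts can accompany tight binding.
5. Broaden the panel for candidates that remain silent, since their ligand may be untested.

How often retained ligand hides a hit is unknown, so keep untreated samples for comparison.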